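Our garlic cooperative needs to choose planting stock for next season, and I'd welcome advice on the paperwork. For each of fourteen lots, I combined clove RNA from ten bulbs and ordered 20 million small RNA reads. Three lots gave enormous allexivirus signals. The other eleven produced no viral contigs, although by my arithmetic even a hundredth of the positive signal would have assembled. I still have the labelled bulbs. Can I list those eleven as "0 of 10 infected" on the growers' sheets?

For now, the sheets should read "not detected by small RNA sequencing; number infected undetermined." Your arithmetic borrows the yield of three lots and applies it to eleven others. Viral small RNA output varies with how much virus a bulb carries and how actively it silences it, and this variation can dwarf a tenfold pooling effect. You could end up distributing a thoroughly infected lot because it yields few reads.

Here is how to get figures you can print.

1. Set aside RNA from each bulb, extracting again if it all went into the pools.
2. Build a virus panel from your contigs and past garlic surveys in the area. Check that the search database covers the region's newly reported viruses.
3. Compare each library with the whole panel, logging contigs, coverage and mapped reads per million total reads. Two or more of the following earn a flag: a contig, over 60% of the genome covered, over 200 reads per million. No lot is cleared by missing these marks.
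4. Above all, put every one of the fourteen pools through RT-PCR for the full panel. Compare primer sites with your assemblies first.
5. Use infected and virus-free controls and a water blank. Sequence what amplifies to rule out garlic sequences, and check unexpected positives with a new extract.
6. Open up each PCR-positive pool and test its ten bulbs. Print the number positive out of ten with a binomial interval. This includes the three strong lots, whose reads establish only one infected bulb or more apiece.

For conflicting results, look at read sizes. Dense 21–22 nucleotide coverage throughout the genome supports active silencing, while scanty mixed or mainly 24-nucleotide reads are no reason to overrule confirmed PCR.

There is too little evidence to predict a miss rate for cloves. Tally your own disagreements before planning next year's screen.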